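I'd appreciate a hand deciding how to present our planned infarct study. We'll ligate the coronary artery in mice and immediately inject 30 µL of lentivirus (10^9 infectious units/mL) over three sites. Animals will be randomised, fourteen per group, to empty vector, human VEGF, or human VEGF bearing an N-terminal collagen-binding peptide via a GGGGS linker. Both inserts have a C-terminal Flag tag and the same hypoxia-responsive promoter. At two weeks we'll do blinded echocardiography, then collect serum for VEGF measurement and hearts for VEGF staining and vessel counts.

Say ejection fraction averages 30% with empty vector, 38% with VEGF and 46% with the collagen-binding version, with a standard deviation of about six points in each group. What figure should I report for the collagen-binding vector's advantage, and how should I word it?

The relevant comparator is unmodified VEGF, since the 16-point gain over empty vector includes the benefit of VEGF itself. The difference is 46 minus 38, or 8 percentage points. Its standard error is 6 × √(2/14), about 2.3, giving a 95% confidence interval of roughly 3 to 13 points.

The added peptide could change VEGF's folding or receptor binding. A short, flexibly linked addition, placed after the signal peptide, is unlikely to alter activity greatly, and any impairment would work against the observed advantage. Explaining the gain through potency alone would require a substantial increase, which is improbable. Either way, the difference between the vectors would remain real, and only its explanation would change.

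Unequal production also deserves thought, but matched infectious doses, promoters and tags leave little reason to expect a large excess of the fusion protein. Stronger cardiac staining together with lower serum VEGF would support retention, whereas lower serum levels alone could reflect poorer secretion.

The figure to report is 8 percentage points. Suitable wording would be: "Two weeks after ligation, ejection fraction was 8 percentage points higher with the collagen-binding VEGF vector than with the unmodified VEGF vector (46% versus 38%; 95% CI approximately 3 to 13; unadjusted p ≈ 0.001; n = 14 per group), compared with 30% for empty vector." Phrases such as "8% better" or "twice as effective" are best avoided, the first being ambiguous and the second an imprecise ratio. Retention can be offered as the likely mechanism if the staining and serum results agree.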